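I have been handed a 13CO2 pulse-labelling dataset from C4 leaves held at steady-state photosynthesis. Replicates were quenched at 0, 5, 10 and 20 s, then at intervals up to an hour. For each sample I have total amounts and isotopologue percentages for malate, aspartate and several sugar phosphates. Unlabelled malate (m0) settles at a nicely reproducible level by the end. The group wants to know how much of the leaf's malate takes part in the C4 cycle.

What matters here is that aspartate was measured alongside malate in the first 20 s. It comes from the same oxaloacetate and is nearly all photosynthetically active, so I can use it as a clock.

Taking 100 minus the final malate m0 is tempting, but by then non-photosynthetic malate has probably labelled too. However reproducible, that plateau gives me only an upper bound.

First I'll confirm that aspartate m0 falls in one phase towards zero, typically below 10–20% within two minutes. Then I'll plot malate m0 (y) against aspartate m0 (x), both in percent, with one point per sample. I'll fit y = a + bx to 0–20 s only, checking the residuals for curvature, since later points let slower pools in.

**My active percentage is 100 − a**, reported with its confidence interval. The intercept is the malate that would remain unlabelled once aspartate was fully labelled.

With total malate T, the active amount is T × (100 − a)/100. To correct the labelling curves, I'll subtract T × a/100 from the m0 amount, leave m1–m4 amounts alone and recalculate percentages. Corrected m0 should near zero by about two minutes, and m1 should peak around 75–90%. Later negative values are expected and aren't photosynthetic kinetics. Early agreement with aspartate proves nothing, because I built it in.

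I'll also check that the summed 0–5 s slopes of absolute malate and aspartate m1 match or exceed net CO2 assimilation, though that tests only the labelling.

My estimate will run low if active malate turns over more slowly than aspartate, and high if much aspartate is inactive. Results differ between labs, and the pool sizes lack independent confirmation. The plateau could give double the regression value or barely exceed it, so I'll compare both for each species and condition.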